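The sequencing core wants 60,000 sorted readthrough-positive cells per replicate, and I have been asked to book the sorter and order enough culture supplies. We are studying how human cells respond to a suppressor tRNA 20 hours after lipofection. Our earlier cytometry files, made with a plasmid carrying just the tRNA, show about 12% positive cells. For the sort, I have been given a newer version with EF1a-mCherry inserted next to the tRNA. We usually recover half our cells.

My whole order depends on that 12%, and it belongs to a different plasmid. Adding a powerful Pol II promoter near a Pol III gene can thin the positives severalfold, to below 2% at our harvest time, in tandem or convergent orientation alike. A glance at mCherry or at how brightly the positives glow would give me no warning.

The harvest equals the target divided by the product of positive fraction and recovery. The old figure suggests 60,000/(0.12 × 0.5), or one million cells. Allowing tenfold fewer positives makes that ten million per replicate. The margin rests on sparse evidence, so I want our own number before booking.

My preference is to return to the old plasmid, check it for other Pol II units and co-transfect mCherry. I will try that beside the old and new plasmids individually, with copies matched and promoterless filler added. Marker-only and inactive-EF1a controls will cover background and size. After reading at 12 and 20 hours, I will base the order on the endpoint percentage among all live cells, keeping brightness out of the calculation.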